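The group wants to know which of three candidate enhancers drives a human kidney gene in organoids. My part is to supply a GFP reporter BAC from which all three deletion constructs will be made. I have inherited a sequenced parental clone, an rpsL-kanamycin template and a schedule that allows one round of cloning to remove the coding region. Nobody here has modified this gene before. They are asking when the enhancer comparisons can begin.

A BAC intermediate's stability in E. coli can depend on which way its selection cassette faces, even when that cassette has its own promoter and is destined for removal. Human transthyretin tolerates rpsL-kanamycin pointing against the gene but fails with it pointing along the gene. That lone example cannot tell me what my locus prefers, and a wrong guess would stall every deletion. I will therefore run both directions in my one round.

My arms are the 50 sense bases ahead of the start codon and the reverse complement of the 50 past the stop codon. For the aligned version, I append the cassette's first 24 bases, at the promoter end, to the former and its reverse-complemented last 24 to the latter. For the inverted version, I swap those additions.

Both sets get junction PCR, pulsed-field digests and retransformation into a streptomycin-resistant host. Whichever regrows with the right pattern and streptomycin sensitivity receives GFP in the gene's direction. I will schedule the deletions once that product is retransformed, digested and sequenced.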